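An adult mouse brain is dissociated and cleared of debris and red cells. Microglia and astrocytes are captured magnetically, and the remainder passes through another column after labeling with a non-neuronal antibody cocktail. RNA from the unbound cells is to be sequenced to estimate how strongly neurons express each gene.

Calling every read neuronal would credit neurons with transcripts from any cell that escaped labeling. If such cells supply RNA fraction f, then observed expression = (1 − f) × neuronal expression + f × contaminant expression, so changing f mimics regulation.

Purity can reach 90% or more, but laboratories' results are mixed, so first measure Cldn5 and Olig2 against Map2. For persistent endothelium, add 10 µL of CD31 MicroBeads alongside the anti-biotin beads. For oligodendrocytes, try anti-O4 depletion beforehand. Recheck markers and measure yield, choosing low-input libraries below roughly 100 ng of RNA.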